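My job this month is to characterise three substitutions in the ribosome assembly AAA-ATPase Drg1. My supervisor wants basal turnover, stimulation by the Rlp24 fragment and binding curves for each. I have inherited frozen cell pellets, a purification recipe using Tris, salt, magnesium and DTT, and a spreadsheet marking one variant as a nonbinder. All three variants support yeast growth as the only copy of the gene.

Yeast should struggle if an essential interaction is really gone, so I doubt that spreadsheet label. The recipe lacks nucleotide, which can change how an individual mutant behaves afterwards. Spiking ATP into finished protein for five minutes would not rule that out.

I will make two lots from every pellet, including wild type and the healthy-looking variants, whose defects might be hidden. From lysis to storage, one lot will see 1 mM ADP and the other none, in otherwise identical buffers.

I need yields and Bradford concentrations, as ADP spoils absorbance estimates. Carryover is stock ADP over dilution factor, so diluting fortyfold means matching all assays at 25 µM. Then I can collect basal rates, rates at saturating Rlp24, their ratios, and association and dissociation curves at constant ATP. Each lot gets its corresponding wild-type reference and independent repeats.

If ADP restores binding, I will write "did not bind when purified without nucleotide" beside the positive result. I do not know that Drg1 behaves this way, so a small pilot comes first.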